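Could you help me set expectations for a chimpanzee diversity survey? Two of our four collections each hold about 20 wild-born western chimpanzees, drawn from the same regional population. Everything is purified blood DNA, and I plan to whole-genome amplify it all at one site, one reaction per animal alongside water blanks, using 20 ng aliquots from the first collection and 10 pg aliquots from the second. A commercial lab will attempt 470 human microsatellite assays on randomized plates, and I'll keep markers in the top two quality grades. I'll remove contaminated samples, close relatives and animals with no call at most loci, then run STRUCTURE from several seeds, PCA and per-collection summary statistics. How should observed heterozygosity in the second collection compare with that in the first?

I'd start by converting mass into genome copies. A diploid chimpanzee genome weighs roughly 6.5 pg, so 20 ng supplies about 3,000 copies of each allele, while 10 pg supplies about 1.5. Random sampling then leaves a given allele out of the small aliquot roughly 22% of the time. At a heterozygous locus, I get both alleles about 60% of the time, one 35%, and neither 5%. Uneven amplification will lose more.

Would the filters rescue this? I doubt it, because a lost allele leaves a clean homozygous call, and most loci will still yield something. Blanks cannot reveal dropout.

I also wonder about primer mismatches in human assays, but those null alleles should affect both collections similarly, since they share a population. They can't explain a large gap.

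So I expect observed heterozygosity in the second collection to be artificially lower by roughly a third or more, for example 0.45 or less against 0.70. It should also show more missing calls and inflated FIS, and may separate spuriously in PCA or STRUCTURE. I'd use nanogram inputs for both. Failing that, I'd build consensus genotypes from several independent amplifications and measure dropout using first-collection DNA diluted to 10 pg.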